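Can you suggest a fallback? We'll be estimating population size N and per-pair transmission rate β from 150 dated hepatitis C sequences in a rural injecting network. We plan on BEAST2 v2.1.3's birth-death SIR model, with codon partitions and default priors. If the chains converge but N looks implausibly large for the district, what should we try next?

You're asking for two numbers whose early effect is a single one, βN. Under those circumstances an estimate can stray upward while its partner strays downward, with little harm to the fit.

Your setup can settle on an N about five times too big and a β about ten times too small, though the direction has no established explanation. You could lose weeks extending chains that have already converged, and fixing the topology doesn't cure it.

Try approximate Bayesian computation on a time-scaled maximum-likelihood tree, which tends to recover both better. Simulate about ten trees per proposal, prune them to 150 tips, and score them with a tree-shape kernel, since imbalance statistics tell you much less. Retain BEAST2's removal and sampling rates, which are usually more accurate. Because labs report mixed results, don't simply divide N by five. Measure each method's error on simulated alignments resembling yours.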